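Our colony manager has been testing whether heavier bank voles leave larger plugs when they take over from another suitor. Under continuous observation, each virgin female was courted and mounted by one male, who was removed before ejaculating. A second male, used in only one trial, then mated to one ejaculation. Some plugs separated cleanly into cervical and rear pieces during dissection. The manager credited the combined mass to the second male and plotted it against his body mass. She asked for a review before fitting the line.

A hasty review would see two males and two pieces, declare the individual masses unknowable, and throw away sound measurements. The first male was removed before he ejaculated, so he left no plug. Both pieces are the second male's, and the manager was right to add them.

The concern applies when both males ejaculate. A bank vole plug can then split so that the cervical piece contains material from both, while the rear piece contains only some of the second male's. Weighing cannot separate their contributions, so both masses are entered as missing, and plug size is obtained from single matings or a validated seminal vesicle proxy. That problem requires two ejaculates, and these females each received one.

The analysis can go ahead in the ordinary way.

1. Keep the record of each piece's position and mass, together with the identity of the male who ejaculated.
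2. Calculate plug mass as cervical mass plus rear mass for divided plugs. Using the rear piece alone would omit part of that male's deposit.
3. Use the whole mass for intact plugs, and put divided and intact plugs in the same dataset.
4. Assign every total to the second male. The first male has no plug measurement and does not enter the regression.
5. Regress plug mass on the second male's body mass. Each male contributes one observation, so a simple linear model is a suitable start. Inspect the residuals for curvature and unequal spread as usual.
6. Report the slope, its confidence interval and the number of males, and describe the mating procedure so that readers can see where the material came from.

There is no reason to feed labelled diets or repeat the matings, since direct observation has already established who produced each plug. Her plot uses the right values, and she can fit the line.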